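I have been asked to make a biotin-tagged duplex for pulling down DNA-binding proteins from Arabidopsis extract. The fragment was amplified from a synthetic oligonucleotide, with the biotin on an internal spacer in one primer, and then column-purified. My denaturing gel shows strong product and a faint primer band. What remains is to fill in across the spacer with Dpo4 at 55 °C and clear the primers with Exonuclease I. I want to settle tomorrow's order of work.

A faint band like mine arises when PCR leaves primers unused and the column lets some through. They will still be there after the fill-in. If I simply cool that tube to 37 °C for digestion, they can pair through short matches, and Dpo4, still active and supplied with dNTPs, can extend them into dimers. Exonuclease I cannot digest duplexes, and I cannot assume it will reach the primers first.

So my essential step is another column, immediately after the 55 °C incubation, to remove polymerase and dNTPs. Brief heating would not stop thermostable Dpo4.

I will bring the eluate to 1X ThermoPol buffer, add 0.5 µl of Thermolabile Exonuclease I per 100 µl, and digest for 4 minutes at 37 °C. The tube then waits on ice until I can give it 1 minute at 80 °C. Last comes a column with two washes and elution in 10 mM Tris-HCl, pH 8.0.

The evidence for this precaution is only qualitative, so I will look for new short bands on native and denaturing gels, comparing undigested and digested samples.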